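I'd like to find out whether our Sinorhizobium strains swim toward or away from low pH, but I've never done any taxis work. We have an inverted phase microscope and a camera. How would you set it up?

I'd film cells around a capillary of acidic buffer, which shows attraction and avoidance in the same setup.

1. Grow cells to an OD600 of about 0.3 at 28 to 30°C. Check that most swim, as Sinorhizobium loses motility in older cultures.
2. Spin gently, around 1,000 g, and resuspend without vortexing to OD 0.05 to 0.1 in 1 mM phosphate, pH 7, with 0.1 mM calcium chloride. Avoid excess EDTA, since their flagella need divalent cations.
3. Make a chamber from a slide and coverslip with spacers thick enough to admit a 1 µl capillary.
4. Fill capillaries with 10 mM phosphate at pH 5.5, 6, 7 or 8, seal the far end, and insert one. Avoid acetate and citrate, which have effects of their own.
5. Film the mouth at 10x or 20x phase for 15 minutes, starting just before insertion, since responses can begin within seconds.
6. Compare cell counts near the mouth with the pH 7 control, using three independent cultures. Include 10 mM proline as a positive control.

A cloud means attraction, clearing means avoidance, and a ring set back from the tip suggests a preferred intermediate pH. Check that gathered cells still swim, because acid can trap them by stopping them.

If flow is troublesome, set the test buffer in a 2% agarose plug instead. Bromothymol blue in a spare chamber will show the gradient. Keep the source small enough that the rest of the chamber stays at pH 7, or late patterns may reflect behaviour in acidified medium as well as gradient sensing.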